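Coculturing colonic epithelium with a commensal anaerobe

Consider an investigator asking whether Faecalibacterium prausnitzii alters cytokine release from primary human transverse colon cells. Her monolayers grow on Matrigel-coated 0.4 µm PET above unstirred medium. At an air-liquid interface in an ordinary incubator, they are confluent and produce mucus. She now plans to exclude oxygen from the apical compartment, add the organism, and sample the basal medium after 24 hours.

She should change the support first. Standard inserts develop damaged patches at an anaerobic air-liquid interface and can lose most cells within a day of bacterial contact. Larger pores alone prevent confluence. The remedy is 8 µm PET with an anchored collagen film, about 5 µm thick, beneath the Matrigel.

1. Expose 8 µm PET (100,000 pores/cm²) to plasma for 5 minutes.
2. Treat with 5% aqueous 3-aminopropyltriethoxysilane for one hour, wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.
3. Make 1 mg/mL rat-tail collagen I in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid.
4. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold at 37 °C for 30 minutes.
5. Remove the mold, dry for at least 5 hours at 40 °C, and give three water rinses.
6. Mount on an oxygen-impermeable insert using medical double-sided tape. Disinfect with 70% ethanol, dry, and rinse in PBS.
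7. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
8. Culture submerged for six days and air-exposed for four. Whenever the surface is exposed, feed with 33 ng/mL vasoactive intestinal peptide in Wnt/R-spondin/noggin medium adjusted to 20 ng/mL Wnt-3a.
9. Plug the apical compartment in an anaerobic chamber and return it to the ordinary incubator. Verify that oxygen drops below 1% within about 18 hours.

Experience is limited to one laboratory, few donors, and cocultures of one or two days, with death increasing on the second. Each donor therefore needs a full rehearsal with bacteria alongside standard inserts. Image the entire membrane, since nuclear death counts overlook detached cells. Check mucus centrally and peripherally with 1 µm beads, expecting a partly penetrable layer around 100 µm deep and thinner in the middle. Include matched bacteria-free controls, because the composite itself can raise basal IL-8 severalfold.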